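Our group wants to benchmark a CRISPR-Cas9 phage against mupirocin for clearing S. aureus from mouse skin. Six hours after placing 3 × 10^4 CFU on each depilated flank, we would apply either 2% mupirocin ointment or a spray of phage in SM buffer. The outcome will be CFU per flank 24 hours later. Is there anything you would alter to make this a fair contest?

Each flank's count will reflect both the agent and the way it was applied, and your spray handicaps the phage. Cas9 phage sprayed in buffer leaves skin counts without a detectable decrease even at an MOI of 500, while that amount swabbed on in hydrogel decreases them. Mupirocin could therefore win on formulation alone. Swab 1.5 × 10^7 particles in hydrogel onto each phage-treated flank. Measure their effect against non-targeting phage in the same gel, measure mupirocin's against its ointment base, and compare those two reductions.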